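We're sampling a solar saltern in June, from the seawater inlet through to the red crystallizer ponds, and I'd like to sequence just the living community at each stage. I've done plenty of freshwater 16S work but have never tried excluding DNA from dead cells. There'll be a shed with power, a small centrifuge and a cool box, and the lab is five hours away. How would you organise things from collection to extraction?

I'd treat with propidium monoazide (PMA) in the shed and take frozen pellets home. Pilot it before June, because concentrated salt impairs PMA, while dilution bursts many haloarchaea and makes them look dead.

1. In the pilot, test fresh and killed brine samples at several salinities, keeping magnesium present. Use qPCR to find conditions that suppress dead-cell or spiked DNA without losing live signal. For red ponds, also try ten minutes in magnesium-free 2 M NaCl, 25 mM KCl, 15% sucrose and 5 mM EDTA, then add dye. Sucrose supports the cells while EDTA loosens their protein S-layer, helping dye enter dead ones. This suits Halobacterium but may damage other taxa, so check that it preserves live signal and community composition.
2. Collect three replicates per pond, record salinity and process promptly, keeping them shaded.
3. Concentrate cells gently. Start with 0.5 to 1 litre of inlet water on a 0.2 µm filter, or spin 10 to 50 mL of red brine.
4. Resuspend in the sterile salt solution validated for that pond, and reserve half undyed.
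5. Add 50 µM PMA, leave ten minutes in the dark, then give 15 minutes of blue light (up to 40 if the pilot requires it), keeping tubes cool and mixed. Include blanks and killed controls at each salinity.
6. Pellet and transport on dry ice.
7. Extract with bead beating and use primers covering archaea and bacteria. Longer amplicons exclude dead-cell DNA better.

If crystallizer cells tolerate too little dilution, try two or three dye rounds. If killed controls still barely shift, sequence rRNA from parallel filters frozen on site, as a rough indicator of potential activity. Report the PMA results as the membrane-intact community.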